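Dear student,

A hasty reader, seeing treated mutant flies with nerve cords as overlong as untreated ones, would say that the replacement gene failed. But the genetic driver that switches it on can itself lengthen the mutant's cord, possibly by disrupting a glial gene, and so conceal a rescue. Only mutants carrying the driver give a fair baseline.

Delivery can have effects of its own, and a control that omits it confuses them with those of the thing delivered. That brings me to your plan.

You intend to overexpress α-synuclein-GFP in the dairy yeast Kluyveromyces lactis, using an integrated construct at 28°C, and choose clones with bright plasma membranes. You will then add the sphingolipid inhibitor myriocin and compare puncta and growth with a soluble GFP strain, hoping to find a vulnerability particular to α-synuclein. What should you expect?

Your soluble GFP resembles the driverless mutant, because it escapes the cost of delivery, here to a membrane. In flies the mismatch hides an effect, but yours could invent one. I suspect you will see puncta only with α-synuclein, and be tempted to call them specific.

In baker's yeast, though, sphingolipid disruption also drives innocuous membrane-anchored GFP into puncta and can make it toxic, while sparing soluble GFP. Find out whether your species does the same. End GFP with the last nine residues of Ras2, express it from the same site and promoter, and verify similar abundance and harmless plasma membrane localization. Treat all three strains at a dose the soluble GFP strain tolerates, and judge α-synuclein by how far its response exceeds the anchored strain's.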